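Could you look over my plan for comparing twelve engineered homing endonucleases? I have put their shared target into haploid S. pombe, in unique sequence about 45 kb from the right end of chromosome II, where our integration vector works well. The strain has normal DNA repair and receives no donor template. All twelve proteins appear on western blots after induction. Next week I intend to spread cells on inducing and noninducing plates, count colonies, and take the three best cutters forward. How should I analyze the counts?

The usual analysis treats fewer colonies as more cutting, but at your site an excellent enzyme may kill almost nothing. If the tip is dispensable, degradation can run roughly 20 kb inward to a repeat, which recombines with another copy to gain a new end. The target is then gone for good.

1. Look for essential genes between the target and the telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends.
2. Preferably, move the target to lys1, which has essential genes on both sides, avoiding flanking direct repeats.
3. Pilot active and dead enzymes, checking that killing accompanies cutting. Measure cutting in the first hours by qPCR across the site, normalized to an uncut locus.
4. At the validated site, divide induced by uninduced colony-forming units, then by the same ratio for a no-site strain. Choose the three lowest, shortening induction if they tie.

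This rescue has been characterized at only one end, so include your present strain in the pilot to check it.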